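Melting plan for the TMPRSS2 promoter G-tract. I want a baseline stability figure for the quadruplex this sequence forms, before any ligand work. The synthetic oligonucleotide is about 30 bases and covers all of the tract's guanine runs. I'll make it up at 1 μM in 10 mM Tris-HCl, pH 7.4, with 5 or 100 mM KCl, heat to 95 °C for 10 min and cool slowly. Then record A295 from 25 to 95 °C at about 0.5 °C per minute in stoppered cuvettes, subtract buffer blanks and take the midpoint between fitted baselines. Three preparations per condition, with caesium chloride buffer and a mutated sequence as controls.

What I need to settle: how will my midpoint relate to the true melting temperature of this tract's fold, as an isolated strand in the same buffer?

A melting midpoint represents an isolated strand only if folding is intramolecular and near equilibrium. G-rich strands can associate or refold slowly, but 1 μM strand, slow annealing and a sequence containing all the guanine runs favour a monomeric fold. At 0.5 °C per minute, lag is usually small for such structures, although it can be greater in 5 mM KCl. A cooling trace would reveal it.

Tris also becomes more acidic on heating, falling from pH 7.4 to roughly 6 near the top of the scan. Quadruplex stability changes little over that range, since guanine does not protonate and cytosine protonation is slight. The drift also belongs to the buffer in which the melting temperature is being defined.

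The remaining concern is whether unfolding finishes early enough to fit an upper baseline. That becomes difficult if the midpoint exceeds roughly 80–85 °C, as can happen for very stable folds in 100 mM KCl. Nothing given establishes such stability here, the problem would be visible in the trace, and the 5 mM condition provides a lower transition.

The midpoint should therefore be a good estimate of the isolated strand's melting temperature in each buffer, to within roughly 1–2 °C, mainly limited by baseline choice. A295 should fall on unfolding, with a higher midpoint in 100 mM than in 5 mM KCl and a weak or absent transition in the controls. Any curve lacking an upper plateau should be reported as a lower bound.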